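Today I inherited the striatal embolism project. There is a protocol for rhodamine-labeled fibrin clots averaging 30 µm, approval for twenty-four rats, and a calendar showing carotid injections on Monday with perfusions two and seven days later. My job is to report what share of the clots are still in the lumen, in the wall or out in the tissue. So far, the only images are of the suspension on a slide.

Will there be anything left by Wednesday? That calendar would make sense for mice, but a rat can lose all detectable clots of this size within 24 hours, including from the parenchyma. I cannot calculate shares of nothing.

The basis for that expectation is narrow, so I should spend a few animals finding out how our clots behave. I'll perfuse some at once, to prove that I can see delivered clots after staining, and others after 1, 3, 6 and 24 hours.

A blank section could also mean that my injection missed. Each syringe therefore gets a light, measured dose of blue polystyrene microspheres, and brains nearly free of them are excluded. Clots per sphere, divided by the same ratio in the immediate group, will estimate what remains, though fragments may flatter it.

The remaining rats go to whichever hours leave enough clots to place against lectin and laminin. Spheres without fibrin would suggest clearance without telling me where it happened. If we still want a seven-day extravasation result, that becomes a separate microsphere experiment.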